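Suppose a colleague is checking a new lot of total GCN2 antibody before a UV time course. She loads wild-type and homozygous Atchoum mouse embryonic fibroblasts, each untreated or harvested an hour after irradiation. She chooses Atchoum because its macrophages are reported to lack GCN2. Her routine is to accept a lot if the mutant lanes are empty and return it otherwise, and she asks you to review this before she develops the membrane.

Her rule could reject a perfectly good antibody. Atchoum fibroblasts show a total GCN2 band both before and after UV. The allele changes the sixth base of intron 2 and spares the coding exons, and the likely explanation is that some transcripts still produce protein despite the weakened splice donor. Plenty of splice alleles are effectively null, but a macrophage blank could not establish that for her fibroblasts.

The most useful correction is to add fibroblasts with the exon 12 deletion, Eif2ak4^(tm1.2Dron), which show neither total nor phosphorylated GCN2 under these conditions. She should confirm that the antibody's epitope lies outside any skipped exons, then run both mutants, untreated and irradiated, beside serial dilutions of wild-type lysate to show her detection limit.

A band in all three genotypes would suggest cross-reactivity and justify trying another antibody. A band in wild type and Atchoum that disappears in the deletion is GCN2, although the mutant product need not be complete or functional. With that pattern, she should keep the lot and make the deletion her negative control.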